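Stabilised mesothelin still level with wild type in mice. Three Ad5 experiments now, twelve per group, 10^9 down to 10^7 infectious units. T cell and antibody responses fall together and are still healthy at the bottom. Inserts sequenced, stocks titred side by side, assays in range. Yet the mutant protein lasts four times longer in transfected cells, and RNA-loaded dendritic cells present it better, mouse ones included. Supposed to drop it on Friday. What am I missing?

You may be missing an effect of the delivery system. Your favourable results come from transfection or RNA loading, while every negative comes from Ad5. A longer protein half-life should matter most when synthesis is brief, as with RNA. Ad5 keeps producing antigen for days to weeks, which could make stability largely irrelevant. Lowering the dose mainly reduces the number of transduced cells, and each may still make ample antigen, so your titration doesn't rule this out.

I'd consider three explanations, in this order.

1. Ad5 masks a real advantage. The mechanism is uncertain, so compare both proteins in dendritic cells given either Ad5 or RNA, following protein levels and presentation at about 6, 24, 48 and 72 hours. A gap that widens with RNA but never appears with Ad5 would support this, and would argue for testing with mRNA in mice.

2. The advantage applies only to direct presentation. Your loaded dendritic cells make the antigen themselves, whereas priming after Ad5 relies substantially on antigen acquired from other cells, and stabilisation could alter shedding or transfer. Measure shed mesothelin and feed transduced, MHC-mismatched cells to dendritic cells. If only direct presentation improves, the mutant may suit a dendritic cell vaccine.

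3. The protein isn't more stable in tissue. Compare protein relative to transcript at the injection site over time, but only if the RNA test fails and you need to know why.

I wouldn't run a fourth Ad5 mouse experiment. That negative is convincing, but only for Ad5 in mice at those doses.

On Friday, propose one mRNA-LNP study before dropping it. Use matched formulations at roughly 0.1 and 1 microgram, eight to ten mice per group, with dosing on days 0 and 21. Measure responses against wild-type mesothelin, including after the prime, since boosting can narrow differences. Injecting your RNA-loaded mouse dendritic cells is a quicker fallback. Agree on a worthwhile margin beforehand, say twofold.

If the programme is committed to Ad5 for patients, first test both vectors in human monocyte-derived dendritic cells, paired within about six donors, since mice can miss a gain in human cells. Measure surface antigen and viability at 48 hours, and autologous T cell expansion if feasible. Keep the mutant for tumour studies if it wins reproducibly in either test and folds correctly, and drop it if both exclude a worthwhile gain. If only Ad5 performance in mice matters, keep wild type and stop now.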